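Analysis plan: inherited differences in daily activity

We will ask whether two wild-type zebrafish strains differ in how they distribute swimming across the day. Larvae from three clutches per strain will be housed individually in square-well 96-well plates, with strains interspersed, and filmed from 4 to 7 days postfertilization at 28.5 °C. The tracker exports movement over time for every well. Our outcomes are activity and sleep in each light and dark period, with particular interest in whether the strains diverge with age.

The conventional procedure is to keep wells uncovered for oxygen and top them up daily. This restores volume, but salts still concentrate between visits and are diluted abruptly at each one. Evaporation of a fraction f multiplies concentration by 1/(1 − f), so losing a fifth raises it by a quarter. Those swings, together with the handling, could be confused with changes due to age.

We will therefore seal the plates. Practical experience shows no evident harm at these ages, and behavior reportedly stays stronger for longer. That advantage is unquantified, and steady salinity is its likely but untested cause.

**Preparation.** A pilot plate will indicate how many wells trap air, and we will load enough additional larvae to cover them. On the evening of day 4, each well will receive one larva and embryo medium to about the rim, roughly 650 µL. We will dry the rims, apply optical adhesive qPCR film from one edge across, and press around every well. Wells containing bubbles will be logged for exclusion because bubbles can interfere with tracking.

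**Acquisition.** Plates will sit in recirculating water at 28.5 °C. Movement thresholds will be set through the film and verified against video in light and darkness. There will be no refilling, feeding, or medium exchange, and temperature and tracking will be monitored with the box closed.

**Analysis.** Before comparing strains, we will inspect the larvae and exclude any additional wells with bubbles or leaks. Sleep will be defined as continuous inactivity lasting at least one minute. Both outcomes will be plotted for every day and night.

**Quality control.** Our reference strain should remain clearly rhythmic, with high daytime activity through day 7. A decline will prompt checks of health, temperature, and seal integrity, followed by a comparison of siblings in sealed and refilled open plates. Any extension to older larvae, longer runs, smaller wells, or another film will require its own pilot.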